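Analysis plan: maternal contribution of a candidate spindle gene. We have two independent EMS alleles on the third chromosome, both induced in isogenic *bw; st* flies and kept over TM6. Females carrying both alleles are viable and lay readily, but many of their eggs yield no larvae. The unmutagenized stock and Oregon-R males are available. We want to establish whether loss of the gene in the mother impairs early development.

Mutant females, their TM6 sisters and parental females will all be mated to Oregon-R. The inbred parent may itself lose about half its eggs, concealing an effect, while sisters mask recessive background defects and may inflate one. Evidence for parental subfertility is limited, so we will measure it here.

We will score 300 to 400 eggs per genotype after 48 hours at 25°C and compare the controls first. Substantial disagreement will mean that hatching cannot settle the question.

Short collections, totaling at least 150 eggs per cross, will be fixed about 50 and 90 minutes after laying and assigned mitotic cycles with DAPI. We will fit an ordinal logistic regression of cycle on maternal genotype and collection time. The three pairwise P values, smallest first, will face thresholds of 0.0167, 0.025 and 0.05, stopping at the first failure.

We will then remove embryos stalled at the parent's arrest stage from every genotype and refit, reporting both fits and the fractions removed. Our claim requires that the controls now agree and the mutant differ from both. If mutant and parent arrest at the same stage, we will outcross.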